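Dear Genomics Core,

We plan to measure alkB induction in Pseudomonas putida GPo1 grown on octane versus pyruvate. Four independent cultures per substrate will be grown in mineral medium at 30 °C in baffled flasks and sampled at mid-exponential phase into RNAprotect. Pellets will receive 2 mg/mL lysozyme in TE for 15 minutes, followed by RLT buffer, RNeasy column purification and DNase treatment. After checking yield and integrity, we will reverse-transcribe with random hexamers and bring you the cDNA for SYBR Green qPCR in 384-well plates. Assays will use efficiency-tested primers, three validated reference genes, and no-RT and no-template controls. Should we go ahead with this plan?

Octane supply deserves the first look, because it dissolves at only roughly 1 mg/L and evaporates readily at 30 °C. The dissolved pool is tiny beside the hundreds of milligrams per litre that a culture consumes, so growth depends on continuous transfer from droplets or vapour. However, you are sampling cells in mid-exponential growth with octane as their carbon source. That growth is itself good evidence that the inducer is still reaching them.

Timing matters too, since bacterial messages often decay within minutes, compared with your 15-minute lysozyme step. Sampling directly into RNAprotect stabilizes the RNA before that incubation begins. Lysozyme at 2 mg/mL followed by RLT should be ample for this Gram-negative organism, and residual octane should largely leave with the supernatant and column washes. A millilitre of culture contains roughly a few hundred million cells, giving micrograms to a few tens of micrograms of RNA. That is enough for reverse transcription and below a mini column's capacity of about 100 micrograms.

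On pyruvate, alkB transcripts may be scarce enough for residual OCT plasmid DNA to compete with them, but DNase treatment and the no-RT controls address this. The no-template controls should expose primer dimers. A baseline near the detection limit would make the fold induction a lower bound without obscuring the induction itself. Pyruvate is a reasonable comparator, and although growth rates may differ between substrates, matching the growth phase and using three validated reference genes limits the normalization risk. Random hexamers are appropriate for bacterial RNA.

I see little risk that these materials or steps would mislead you about alkB expression on octane relative to pyruvate, and I am fairly confident in the design. Please go ahead as planned.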